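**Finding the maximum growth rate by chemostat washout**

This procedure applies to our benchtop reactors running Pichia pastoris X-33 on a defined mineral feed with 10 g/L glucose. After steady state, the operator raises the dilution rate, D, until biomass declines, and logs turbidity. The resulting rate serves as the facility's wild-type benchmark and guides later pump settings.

1. Run Y-11430 (CBS7435) for the wild-type benchmark. X-33 is marketed as wild type, but descends from mutagenized GS115 and carries a faulty His4 (C557G) along with over 70 other mutations.

2. When characterizing X-33 itself, include filter-sterilized L-histidine in the inoculum, vessel and feed. On plain mineral feed, washout may reflect the pace of histidine synthesis. Dosing only the vessel fails because the supplement is flushed out.

3. Begin with 75 mg/L. This feed supports around 5 g/L dry biomass, and yeast needs roughly 10–15 mg histidine per gram, so the customary 40 mg/L could run out.

4. Plot ln(biomass) against time during washout and calculate µmax = D + slope. The slope is negative because dilution outpaces growth.

5. Repeat at 150 mg/L, and keep the lower dose only if µmax does not increase. The demand figure is only a general estimate. Include an unsupplemented run if you need the size of the bias, which is not well established.

6. Log the strain and histidine concentration, because pump settings derived from supplemented runs could wash out an unsupplemented culture.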